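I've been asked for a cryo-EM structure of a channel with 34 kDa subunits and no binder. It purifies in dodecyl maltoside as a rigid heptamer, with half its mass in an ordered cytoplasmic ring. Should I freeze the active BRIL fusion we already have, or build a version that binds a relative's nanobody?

A small chain with a fused marker makes me wary. When images are aligned on an attachment that swings, whatever it is attached to smears. That is probably why BRIL can fail on a lone small membrane protein, where grafting a relative's nanobody-binding loop and adding NabFab can reveal side chains.

But that trouble requires the marker to steer the alignment. My particle is nearly 240 kDa before counting BRIL, with about 120 kDa ordered outside the micelle, so it supplies its own signal. If BRIL swings, only BRIL fades. A graft would solve a problem I don't have. I'll freeze the existing fusion and refine on the channel as usual.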